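Read hastily, a sheep serum that best neutralizes border disease virus indicates border disease. Yet the animal may carry a relative of classical swine fever virus. Its antibodies can react strongly with swine fever genotype 2 but weakly with genotype 1, possibly because their surfaces differ, so panels lacking genotype 2 mislead. When one variant represents a whole category, the others can pass for absent.

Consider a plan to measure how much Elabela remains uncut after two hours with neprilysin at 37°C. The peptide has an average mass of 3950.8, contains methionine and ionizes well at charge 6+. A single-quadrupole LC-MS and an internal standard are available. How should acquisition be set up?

"Uncut" is also a category, and any member left off the detection list goes uncounted. The ion list is our panel, with unmodified Elabela as genotype 1. Oxidized Elabela, which can approach half the total during this incubation, would be missed and scored as cleaved.

Because oxidized full-length peptide is uncleaved, include it. Scan the first and last aliquots over m/z 300–1200, then monitor every full-length form found: 659.5, 662.1 and 664.8 correspond to zero, one and two added oxygens. Whereas the serologist takes the highest titer, here the areas are added and divided by the standard. Do this for every aliquot, since oxidation may depend on the enzyme preparation and a no-enzyme control may not reproduce it.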